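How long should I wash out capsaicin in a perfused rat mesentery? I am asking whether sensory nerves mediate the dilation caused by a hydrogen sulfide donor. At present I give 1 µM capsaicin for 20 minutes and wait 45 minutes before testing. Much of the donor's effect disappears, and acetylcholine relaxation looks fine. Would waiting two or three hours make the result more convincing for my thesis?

Waiting will not settle it. The calcitonin gene-related peptide (CGRP) that capsaicin releases suppresses stimulated endothelial nitric oxide (NO), partly by 15 minutes and almost completely by an hour. By three hours, NO synthase expression has fallen too. Your acetylcholine control misses this because prostanoids step in alongside continuing hyperpolarization. You may therefore have removed an NO pathway that your compound needs.

Check directly in separate beds, before capsaicin and at your usual testing time, with vehicle controls. After 15 minutes of 10 µM indomethacin, keep it running, contract with 70 mM KCl in place of equimolar sodium, and give 100 nM acetylcholine for one minute. The indomethacin is essential, since prostanoids still work in high potassium. If relaxation drops but 300 nM SNAP still works, endothelial NO is impaired.

Next, compare your donor after capsaicin and vehicle at equal phenylephrine tone, with indomethacin and at least 45 minutes of 100 µM nitro-L-arginine. If capsaicin still reduces dilation, nerves are supported. Back that up with 300 nM CGRP(8–37) in otherwise untreated beds.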